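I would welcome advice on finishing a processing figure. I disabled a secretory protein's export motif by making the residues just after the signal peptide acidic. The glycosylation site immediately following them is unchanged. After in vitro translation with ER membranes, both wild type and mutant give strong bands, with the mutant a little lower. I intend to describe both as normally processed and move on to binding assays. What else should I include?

Calling both normally processed could hide a missing glycan, and you would then credit the motif with the effects of two changes. An acidic stretch ahead of an intact sequon can stop glycosylation although the signal peptide is removed correctly. Wild type can be glycosylated even with its receptor engaging the neighboring motif during translation, leaving the mutant roughly 2–3 kDa lighter. This doesn't happen to every acidic mutant, and reports conflict, so let controls decide.

Build an acceptor asparagine-to-glutamine standard, a double mutant adding your acidic change, and an uncleavable version of the standard. Run them beside your existing pair on a long gel, with and without proteinase K. Trust the protected species, because untranslocated precursor can imitate a glycosylated band.

Comigration of mutant, double mutant and standard beneath wild type indicates cleavage without glycosylation. A mutant above the double mutant has its glycan. Any gap between double mutant and standard calls for the uncleavable reference, which separates failed cleavage from charge effects. Then add Endo H, which should bring wild type down to an unglycosylated mutant without moving that mutant.

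If the sugar is absent, establish that the standard still binds and is secreted, and measure the double mutant against it.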